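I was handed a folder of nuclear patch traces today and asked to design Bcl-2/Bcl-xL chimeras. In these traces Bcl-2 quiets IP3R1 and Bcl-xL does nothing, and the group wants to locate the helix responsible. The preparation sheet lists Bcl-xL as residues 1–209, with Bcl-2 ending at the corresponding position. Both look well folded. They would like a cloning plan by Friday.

Ending at 209 removes the membrane anchor, so I could spend months mapping a difference created by the constructs. Purified Bcl-2 manages without its tail, but that cannot vouch for Bcl-xL, which seems to need one. Good folding doesn't reassure me either, as the inactive truncation can be the sturdier protein.

I'll make residues 1–233, rule out clipping by intact mass, and check for nanomolar protection of liposomes against Bax. Since the anchor evidence is slim, I'll patch both lengths at submaximal IP3. If full-length Bcl-xL inhibits, we must rethink the chimeras.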